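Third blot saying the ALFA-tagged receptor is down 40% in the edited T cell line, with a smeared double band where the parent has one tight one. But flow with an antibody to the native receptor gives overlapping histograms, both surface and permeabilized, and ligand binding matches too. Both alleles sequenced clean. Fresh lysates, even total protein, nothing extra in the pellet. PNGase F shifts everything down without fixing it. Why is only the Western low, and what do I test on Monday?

The receptor is probably present at normal levels, given the flow and binding, and the Western is undercounting it. Even a small tag can smear a band and lower its signal. The mechanism is uncertain, but these are candidates:

- The tagged receptor denatures unevenly or aggregates on heating, spreading its signal. Gentler heating and fresh reductant may tighten the band.
- The tag weakens binding of your blotting antibody. This is likelier if the epitope is near the insertion, though it wouldn't explain the doublet alone. Try a distant epitope.
- The tag alters phosphorylation or O-glycosylation, neither of which PNGase F removes. Try lambda phosphatase, or sialidase plus O-glycosidase.

On Monday, check whether your construct includes a protease site, since ALFA alone has none. If so, lyse both lines without SDS, heat or alkylating inhibitors, and incubate each with and without protease. For TEV, start at 1:50 enzyme to protein by mass, pH 8, 1 mM DTT, for an hour at 30°C. Check that the ALFA signal disappears and the parental signal is unchanged, then judge abundance from the cleaved samples. Recovery to parental intensity confirms an artifact.

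Otherwise, split parental and edited lysates into sample buffer with 2% SDS and fresh 50 to 100 mM DTT. Compare 37°C for 30 minutes, 70°C for 10 and 95°C for 5, plus an unheated sample with 6 M urea. Transfer with the stacking gel attached to catch aggregates, and probe for both native receptor and ALFA. Quantify the whole smear, including on your three existing blots, though a wider box may not recover the signal.

If one condition restores a single band at parental intensity, adopt it. If only a second antibody restores the signal, blame the epitope. If the doublet persists, try the phosphatase and glycosidases. Should nothing resolve it, report abundance from flow and binding, and check signaling before relying on the line.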